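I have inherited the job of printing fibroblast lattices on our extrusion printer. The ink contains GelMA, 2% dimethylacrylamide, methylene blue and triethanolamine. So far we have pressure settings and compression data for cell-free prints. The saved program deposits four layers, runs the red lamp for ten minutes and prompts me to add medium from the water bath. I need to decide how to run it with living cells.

My concern is that most of the dimethylacrylamide may remain unreacted when the lamp stops. Warmth makes it much more harmful, so printing faster won't make that water-bath medium safe. I'll illuminate at 4 °C, wash twice for ten minutes at that temperature, and replace the medium before the lattices reach 37 °C. Since prechilling can stiffen GelMA, I'll give every print the same cooling time and repeat our compression measurements. Support for this protection is narrow, so I'll also check next-day survival against a room-temperature print.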